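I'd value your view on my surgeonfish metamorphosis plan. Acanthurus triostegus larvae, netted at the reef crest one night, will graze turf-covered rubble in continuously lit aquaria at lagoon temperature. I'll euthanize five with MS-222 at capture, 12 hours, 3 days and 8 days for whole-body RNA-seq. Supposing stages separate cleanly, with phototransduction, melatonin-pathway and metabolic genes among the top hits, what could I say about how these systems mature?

The part I'd look at hardest is the lighting. Your capture sample comes from darkness, while every later fish has had unbroken light. Light suppresses melatonin synthesis, and constant light disrupts clock-driven expression, alters opsin and other phototransduction transcripts, and can stress the retina. Those effects can be as large as developmental changes, and they fall on exactly your top hits. Your 12-hour sample also sits at the opposite time of day from capture, so clean separation could arise without any maturation.

Captivity more generally worries me less. Netting and transfer will colour the early samples, but these fish metamorphose in aquaria, and turf lets them make their natural dietary switch. Large, sustained digestive and metabolic changes are probably mostly real, although they include the response to feeding and perhaps to lost daily rhythms.

As planned, you could describe expression during metamorphosis under constant light and cautiously interpret the metabolic shift, but you couldn't attribute the visual or melatonin changes to maturation. I'd use a natural light cycle and sample at the capture hour on days 1, 3 and 8, under dim red light. Keep the 12-hour point only with matching daytime samples later on. A parallel constant-light group would show how much the lighting contributes.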